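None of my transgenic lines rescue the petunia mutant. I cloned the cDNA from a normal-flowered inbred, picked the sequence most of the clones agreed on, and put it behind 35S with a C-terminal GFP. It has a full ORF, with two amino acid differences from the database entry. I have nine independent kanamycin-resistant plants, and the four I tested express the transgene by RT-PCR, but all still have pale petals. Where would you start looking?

I'd suspect the GFP first, since C-terminal tags can block function or targeting. The two substitutions may be harmless natural variation, but check whether they hit conserved residues.

- Recheck the fusion's reading frame, then run an anti-GFP western on petals. An intact fusion points towards tag interference, while no band suggests poor expression or instability.
- Measure transgene RNA in young petals of all nine lines by qPCR, with no-RT controls. 35S can give weak expression or cosuppression, so the native promoter may work better.
- Confirm that you cloned the right paralog and isoform, and that your mutant background has no second pigment mutation.
- Less likely, your primer favoured a defective transcript from a duplicated first exon. If either substitution is in exon 1, reclone with a different forward primer, and trace any second sequence to genomic DNA.

The quickest test is to agroinfiltrate mutant buds with tagged and untagged versions and look for colour. Start untagged stable transformations meanwhile, keeping a genomic fragment with its own promoter as your fallback.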